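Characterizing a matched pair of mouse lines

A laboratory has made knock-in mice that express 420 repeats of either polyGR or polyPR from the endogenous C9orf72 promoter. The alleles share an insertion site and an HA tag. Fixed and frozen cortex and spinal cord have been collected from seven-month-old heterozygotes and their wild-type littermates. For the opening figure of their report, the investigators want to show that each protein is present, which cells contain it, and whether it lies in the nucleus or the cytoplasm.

Long polyPR made from an endogenous promoter can be measurable in denatured lysate yet invisible in tissue sections. In a pair like this, expect cytoplasmic HA staining in polyGR neurons and polyPR sections that resemble wild type. An anti-PR antibody may add nothing, because it too depends on sufficient exposed epitope in fixed tissue. Short, overexpressed polyPR stains in nuclei, and patient inclusions can be stained, but neither predicts the result here.

The figure should therefore begin with evidence of expression that does not depend on sections.

First, perform quantitative RT-PCR on sequence the alleles share. A primer across an upstream exon junction, paired with one in HA, avoids both the repeat and the wild-type transcript. Calculate 2^(−ΔΔCt), normalizing to a housekeeping gene and then to the polyGR line.

Second, homogenize the frozen tissue in RIPA buffer containing 2% SDS and sonicate it. Centrifuge at 13,000g for 20 minutes at room temperature and retain the supernatant.

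Third, measure each repeat by an electrochemiluminescence sandwich immunoassay. Littermate extract defines background, and extract from the other line reveals cross-reactivity. Uncalibrated signals from different antibody pairs cannot rank the proteins by abundance.

Fourth, pilot both stains, using polyGR sections to validate anti-HA and, ideally, known polyPR aggregates to validate anti-PR.

Finally, score cell types and compartments only where signal rises above wild type. If polyPR appears only in lysate, present the negative images with the biochemical results and describe it as expressed with unknown localization. The common promoter suggests similar cell types but cannot prove them. Keep phenotyping, since motor neurons can be lost without visible polyPR. If lysate is also negative, examine assay sensitivity and repeat integrity.

The evidence for this behavior is narrow, and no staining remedy is established. A poorly recognized conformation could explain it, as could lower protein abundance despite equal RNA.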